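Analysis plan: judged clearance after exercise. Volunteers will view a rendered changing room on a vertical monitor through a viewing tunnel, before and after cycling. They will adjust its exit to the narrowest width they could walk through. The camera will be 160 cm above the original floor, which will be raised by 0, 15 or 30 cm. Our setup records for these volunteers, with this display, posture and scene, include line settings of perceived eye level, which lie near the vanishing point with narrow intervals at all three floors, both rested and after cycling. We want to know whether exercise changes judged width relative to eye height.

The denominator will be geometric eye height. That choice can mislead when people viewing a screen through a tunnel place their eye level away from the vanishing point, or shift it upward as the depicted floor rises. Camera height minus floor rise then differs from the eye height they experience. Here the recorded settings stay close to the vanishing point in every condition we will use, so the subtraction gives the height we need.

1. We will subtract each floor rise from 160 cm, giving eye heights of 160, 145 and 130 cm.
2. We will average each volunteer's width settings for each floor, separately before and after cycling, in centimetres within the simulated room.
3. We will divide each mean width by the matching eye height.
4. For each volunteer and floor, we will subtract the rested ratio from the ratio after cycling.

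The main result will be the mean change in this geometric ratio within volunteers, reported at each floor height with its 95% confidence interval.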